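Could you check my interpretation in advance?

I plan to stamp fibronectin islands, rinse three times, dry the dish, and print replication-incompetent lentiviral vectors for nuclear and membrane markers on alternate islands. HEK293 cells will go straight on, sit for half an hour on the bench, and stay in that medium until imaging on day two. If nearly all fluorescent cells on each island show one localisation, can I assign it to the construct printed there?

Yes. Three rinses catch the eye, because liquid can remove whatever is insecurely bound. Enzyme attached to zeolite by a peptide, for instance, can leach into a releasing solution despite mild crosslinking. On arrays like yours, rinsing before seeding or after attachment can increase cross-contamination, perhaps by carrying vector or cells to adjacent islands.

That requires vector to be on the dish during the rinse, and all your rinses come before printing. Afterwards you seed directly, wait 30 minutes at room temperature, and incubate in the same medium, conditions under which vector stays largely in place. Keep the fibronectin rinses and read the islands from your print map as usual.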